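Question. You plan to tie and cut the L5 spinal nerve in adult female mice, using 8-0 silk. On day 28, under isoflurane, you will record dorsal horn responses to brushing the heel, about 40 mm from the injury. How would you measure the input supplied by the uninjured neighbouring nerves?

Model answer. The design identifies a source by elimination, but the elimination comes a month before the recording. Living pathways can repair themselves, and whatever a restored pathway carries is then credited to its neighbours. Any returning L5 axons would thus inflate the estimate of uninjured input.

In rats, L5 can grow around a tight ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. In mice this is a suspicion to test, though borrowing the rat's upper rate of 4 mm/day puts arrival as early as day ten.

Inspect the ligature's ventral side under a dissecting microscope for a translucent strand. Record the brush responses, cut the stump and all regrowth at the original injury, and record again, remembering that cutting may itself change dorsal horn excitability. Finish by stimulating the sciatic nerve while sampling filaments across the L5 dorsal root. Assign the remaining input to uninjured nerves only if no L5 response is evoked.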